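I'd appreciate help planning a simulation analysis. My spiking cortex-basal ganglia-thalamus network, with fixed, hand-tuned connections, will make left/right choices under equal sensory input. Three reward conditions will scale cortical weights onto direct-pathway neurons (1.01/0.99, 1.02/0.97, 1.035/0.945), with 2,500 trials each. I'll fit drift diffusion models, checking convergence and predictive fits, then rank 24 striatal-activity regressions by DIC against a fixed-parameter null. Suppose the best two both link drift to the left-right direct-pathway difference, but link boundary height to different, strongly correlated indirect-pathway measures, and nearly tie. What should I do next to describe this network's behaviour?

Let's separate what the two models share from what they dispute. Both tie drift to the left-right direct-pathway difference, and both tie boundary height to indirect-pathway activity. Strongly correlated predictors carry nearly the same information, so we should expect a near tie, and a tiny DIC advantage can't pick the mechanism.

Could this mapping depend on our hand-tuned connections? It could, and that would matter if we were making claims about other networks or real brains. But we're describing this network, so those weights are part of the thing being described. We don't need a connectivity sweep to answer that question.

Next, we should simulate from both fitted regressions and compare their choice proportions and full reaction-time distributions with the network's in each reward condition, ideally on fresh trials. If one clearly predicts better, we prefer it. More likely both will do about equally well, and we report that drift tracks direct-pathway asymmetry while boundary height tracks the indirect-pathway activity shared by the two measures. We can use the simpler model as our summary and show the other alongside it. Only if we need to distinguish those measures should we perturb the indirect-pathway populations to move them apart and see which one the boundary follows.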